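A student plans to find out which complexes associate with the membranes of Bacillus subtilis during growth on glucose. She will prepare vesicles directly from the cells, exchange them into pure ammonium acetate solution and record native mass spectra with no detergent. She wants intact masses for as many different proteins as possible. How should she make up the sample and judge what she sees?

Question 1. What is her spray solution missing?

It is missing glycerol. Standard native cleanup strips this out, yet vesicles from E. coli reveal markedly more protein species with it than without it. Activation in the source is then enough to release complexes of up to several hundred kilodaltons.

Question 2. How should she prepare 200 μL?

She should combine 60 μL of vesicles at 1 mg/mL protein, 20 μL of 50% (v/v) glycerol and 120 μL of buffer, with all three made in 500 mM ammonium acetate. This gives 300 μg/mL protein and 5% glycerol. The addition must follow the exchange, which would otherwise remove it.

Question 3. Can she count on the same gain in Bacillus?

The evidence comes from E. coli, so for her organism this is a sensible starting point that needs one check. She should spray a glycerol-free portion at the same settings and compare the numbers of species. She should begin with the 5% sample and keep that recipe if it shows more.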